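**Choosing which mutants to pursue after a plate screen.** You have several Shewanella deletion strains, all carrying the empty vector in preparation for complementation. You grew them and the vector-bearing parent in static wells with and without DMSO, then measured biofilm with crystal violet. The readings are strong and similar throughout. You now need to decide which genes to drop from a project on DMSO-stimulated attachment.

Dropping mutants whose totals match the parent's is customary, but it can discard the right gene. An empty vector can thicken the ring at the liquid surface until it conceals a twofold DMSO response arising on the well bottom.

Repeat the screen with the plasmid-free parent and mutants included. Before adding solvent, photograph each well sideways and from beneath, and grade ring and bottom independently. Keep genes whose deletion weakens the bottom's response to DMSO. Wherever rings are heavy, matching totals are no grounds for removing a candidate.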